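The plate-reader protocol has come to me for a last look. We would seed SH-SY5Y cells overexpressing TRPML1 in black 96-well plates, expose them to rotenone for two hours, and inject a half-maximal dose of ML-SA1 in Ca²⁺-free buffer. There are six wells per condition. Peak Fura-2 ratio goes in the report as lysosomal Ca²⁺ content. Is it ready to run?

The mechanics look fine, but that last step assumes that the release route behaves identically in treated and control wells. Whenever an amount is estimated from a rate of escape, anything that eases escape will pass for a greater amount. If it acts for long enough, it may also be running the real amount down.

Rotenone raises mitochondrial ROS, and oxidants hold TRPML1 more open. Our content figure could therefore come out too high, and a partly emptied store could look normal or overfilled. On a rough model, twice the open probability at 70% of the driving force gives 40% faster release.

I can't count on abundant channel to make the peak track the store. Even with overexpression, an hour of 10 μM CCCP decreases the GPN response and increases the ML-SA1 peak, probably through that same imbalance. Whether rotenone does so in these cells needs checking.

So it isn't ready. I'll add separate GPN wells for every condition on the same plate, with 1 mM EGTA throughout, as a rough measure of content that doesn't rely on TRPML1. Each baseline-subtracted peak gets divided by its own vehicle peak. If GPN goes down and ML-SA1 goes up, the report will say that this suggests persistently active channels with partial depletion.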